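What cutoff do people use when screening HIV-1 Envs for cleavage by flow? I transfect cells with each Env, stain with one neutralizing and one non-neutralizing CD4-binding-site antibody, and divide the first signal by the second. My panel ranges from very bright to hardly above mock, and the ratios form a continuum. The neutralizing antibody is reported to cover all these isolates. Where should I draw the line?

No line will sort your dim samples. Neutralization doesn't guarantee staining: a glycan at position 197 can keep both antibodies near background on a well-expressed, cleaved Env. Trust the ratio only where the neutralizing antibody binds strongly.

For the rest, ask three separate questions.

Is Env present? Use both 2G12 and PGT121, whose epitopes lie elsewhere.

Does it look cleaved? Titrate PGT151, with PGT145 as supporting evidence.

Is it exposing non-neutralizing epitopes? Titrate F105, b6 and 39F.

Subtract mock from everything, then divide each test antibody's signal by the expression marker's. Draw your lines using known cleaved and uncleaved Envs scaled to that same marker. Retain those high for PGT151 and low for the non-neutralizers, reject those high for non-neutralizers, and leave expressed double negatives undecided.

Few isolates have been examined this way, so verify your retained and undecided ones. Disabling cleavage should raise non-neutralizing binding without altering expression, and plasma membrane Env pulled down with a cleavage-independent antibody should blot mostly as gp120.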